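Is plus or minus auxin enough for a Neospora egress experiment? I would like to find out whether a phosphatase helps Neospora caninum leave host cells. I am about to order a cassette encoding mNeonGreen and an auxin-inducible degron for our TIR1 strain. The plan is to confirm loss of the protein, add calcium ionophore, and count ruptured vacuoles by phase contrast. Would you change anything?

Your counts will come from parasites that have lived with a modified phosphatase since cloning, so any defect from tagging is present in both arms. Auxin may then have little left to remove.

In Toxoplasma, a line with this kind of tag on CDPK2A glides poorly without auxin and no worse with it, despite successful depletion. An HA-degron version starts normally and responds. Egress does respond in the fluorescent line, so this is a reason to check your Neospora assay and does not predict its outcome.

Choose a short epitope by default and verify depletion by immunoblot. Then count egress in the tagged line and the untagged TIR1 parent, each with vehicle and auxin, over three or more biological replicates.

Keep the line if its baseline matches the parent's. Also keep it if auxin affects it more than the parent, noting that a low baseline may understate the effect. Low egress with no such response is inconclusive and, with HA already in place, calls for an independent perturbation.

Since phase contrast needs no fluorescence, order the HA-degron cassette.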